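A hasty observer would call a weak auxin mutant normal. Although short of this growth hormone, the seedling makes respectable roots on horizontal plates under unchanging light. Vertical plates and a shift from darkness to light bring out misdirected growth and decaying tips, for reasons nobody has established.

Activating variants of the growth receptor ERBB4 can also be cleared too soon. They can signal normally in breast cells after overnight starvation and a short stimulus, but excessively after about a week without epidermal growth factor, perhaps because ERBB4-dependent cells are then favoured.

Each genotype passes for wild type until conditions make its alteration matter.

**Exercise**

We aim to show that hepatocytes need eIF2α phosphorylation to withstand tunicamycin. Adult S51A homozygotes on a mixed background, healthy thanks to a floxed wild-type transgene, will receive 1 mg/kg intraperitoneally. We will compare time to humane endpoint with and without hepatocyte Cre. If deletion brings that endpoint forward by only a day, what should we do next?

**Solution**

Ask where the reference genotype passed for wild type. It did so in unstressed life, the equivalent of the horizontal plate or overnight assay, which cannot reveal missing reserve. Tunicamycin draws on that reserve. A short delay may thus separate a severe defect from a partial one, and reading it as the pathway's whole contribution would be an underestimate.

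The parallels call for tougher conditions, but a higher dose would not repair this comparison. The present dose can already kill rescued homozygotes, while most heterozygotes survive. Evidence is limited to one line, and the probable explanation is inadequate wild-type protein: about ninefold total mRNA translates into 1.4-fold protein.

Count Cre-negative homozygotes as possible partial loss-of-function mutants. Breed homozygous and heterozygous carriers, each with and without Cre, and use Cre-negative heterozygous littermates as the reference. Measure liver eIF2α protein against non-transgenic animals, and compare phosphorylation, CHOP and injury within 24 hours, before the most sensitive group deteriorates.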